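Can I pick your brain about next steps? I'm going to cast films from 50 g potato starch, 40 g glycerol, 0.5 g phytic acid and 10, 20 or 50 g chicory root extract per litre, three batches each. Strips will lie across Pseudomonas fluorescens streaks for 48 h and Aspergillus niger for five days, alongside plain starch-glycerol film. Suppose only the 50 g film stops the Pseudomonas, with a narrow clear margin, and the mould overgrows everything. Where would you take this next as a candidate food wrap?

My first question is whether the clear margin belongs to the chicory, because the plain film also lacks phytic acid. Phytic acid lowers pH and chelates metals, which can weaken a Pseudomonas outer membrane. But the 10 and 20 g films contain the same amount per batch and fail, so it is unlikely to explain the margin alone. It could still assist the extract.

Next I wonder about the glycerol and the extract's sugars, which could draw water from the agar or leach into it. Glycerol is equally present in the inactive films, and a thin strip on a much larger volume of moist agar is unlikely to sustain an inhibitory water activity for 48 hours. Simple smothering would not give a margin beyond the edge either. A modest, diffusible effect of the extract seems the best reading.

Then I think about what these ingredients offer the mould. Aspergillus niger readily uses starch, glycerol and any inulin in the extract, so its overgrowth is credible and a real limit on use. The high glycerol loading, 80% of the starch weight, also suggests a soft, moisture-sensitive film, which could matter more in practice than the size of the margin.

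I would take the 50 g formulation forward as a modest antibacterial candidate for short-term chilled storage, with no antifungal claim. First I would measure strength, swelling and water-vapour permeability, reducing glycerol if necessary. Then I would wrap a relevant food, such as fresh poultry or fish, at 4 °C and follow Pseudomonas and total counts for about a week, against plain film and film with phytic acid but no extract. I would also check mould, colour and transfer of chicory bitterness. A sustained reduction of roughly one log or more, with an intact film and acceptable flavour, would justify further development.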